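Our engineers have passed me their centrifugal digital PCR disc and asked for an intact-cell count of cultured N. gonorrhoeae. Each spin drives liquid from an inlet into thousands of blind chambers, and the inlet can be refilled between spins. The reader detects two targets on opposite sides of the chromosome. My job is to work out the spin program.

I need three spins. The first will partly fill the chambers with bacteria in PCR-compatible growth medium, the second will bring in reagents to a final 1x, and the third will seal with oil. Spinning in a complete reaction, even immediately, would expose gonococci to lytic reagents while their DNA could still disperse. With cells confined first, a ruptured cell keeps its two signals together. This disc is unproven, so I will check that the second spin displaces nothing and compare the counts with plating and a premixed run.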